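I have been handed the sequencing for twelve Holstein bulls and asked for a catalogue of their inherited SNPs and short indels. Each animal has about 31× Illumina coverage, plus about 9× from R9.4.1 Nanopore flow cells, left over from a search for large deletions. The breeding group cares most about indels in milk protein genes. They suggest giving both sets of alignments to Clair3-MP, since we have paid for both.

What stands out is 9× of R9.4.1 beside short reads that are already deep enough. Such thin, noisy coverage proposes conflicting indel lengths in homopolymers and tandem repeats, clouding sites that Illumina had settled. I cannot count on the network to disregard it, even if it was trained on this mixture. Using everything could roughly triple our errors, with indels hit hardest.

So my default is Illumina alone. I would reconsider for a bull below about 15× Illumina, or if we had nearly 30× Nanopore and wanted SNPs or duplicated genes.

Those cutoffs rest on limited human data, and labs report mixed results, so I need a check in cattle. I will find an animal with trusted genotypes that was excluded from training, downsample it to our depths, and call each platform separately and both together. Then I will score SNPs and indels separately, overall and in repeats and duplications. The long reads go in only if (1 − joint F1)/(1 − best single-platform F1) is below one for indels.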